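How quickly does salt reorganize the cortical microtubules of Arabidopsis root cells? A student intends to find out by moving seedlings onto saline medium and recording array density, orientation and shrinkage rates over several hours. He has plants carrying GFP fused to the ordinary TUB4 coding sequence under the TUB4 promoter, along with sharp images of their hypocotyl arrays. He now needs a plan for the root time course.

**1. Why must he first remake the reporter with alanine in place of Thr166?**

His present fusion labels shoots but remains in the cytosol of roots. He would have no usable baseline, and he might mistake the haze in treated cells for salt-induced depolymerization. The T166A substitution lets the fusion incorporate well into root microtubules. The destabilizing kinase NEK6 phosphorylates this residue in vitro, so avoiding phosphorylation probably explains the benefit, although that has not been shown in plants. Picking more wild-type lines is unlikely to help, and driving the fusion from 35S harms growth and survival.

**2. How should he build and select the new line?**

He takes about 1.5 kb upstream of the TUB4 start codon as the promoter and places GFP at the N-terminus of the full-length cDNA. No introns or special linker are needed. He introduces T166A, treating tubulin's initiator methionine as residue 1.

Next he examines untreated roots from about ten independent lines, ideally beside his old line, in the cells he will follow under salt. He wants distinct filaments and little background. He draws a line across each cell and calculates density as filament crossings divided by line length. Finally, he confirms that GFP peaks coincide with an independent microtubule label.

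**3. What must he check before attributing changes to salt?**

He should compare root elongation, skewing and cell-file twisting with untransformed seedlings. Some markers cause helical growth, and normal growth of T166A lines has been described only qualitatively. If filaments fade under salt but persist after a mock transfer, antibody staining will distinguish lost microtubules from lost labelling.

His shrinkage rates require comparison with an independent marker, since normal dynamics are not established for this reporter. That marker matters for the reorganization time too, because salt responses may involve tubulin phosphorylation and T166A removes a candidate regulatory site.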